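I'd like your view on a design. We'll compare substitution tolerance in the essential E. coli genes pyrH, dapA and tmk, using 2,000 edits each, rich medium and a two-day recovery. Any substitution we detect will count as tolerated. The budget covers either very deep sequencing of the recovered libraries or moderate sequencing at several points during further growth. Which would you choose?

Both options count whatever is still around, while your conclusion concerns what can keep multiplying. Traces of a cell often outlast that ability, so counting them makes prospects look better than they are. Some drug-treated Leishmania parasites pass a viability stain yet fail to regrow, and for reasons unknown the stain can reverse the ranking of lines.

Your reads are such traces. Defective variants can remain after two days, and how fast they go depends on the gene. Deeper sequencing would only detect them more reliably, and the slowest library to clear could wrongly come out as most tolerant.

Take the time course. Expand overnight, then passage three cultures per gene at OD600 0.5 or less, transferring about 1,000 edited cells per variant. Sequence at generations 0, 5, 10 and 15 with comparable depth, treating fewer than about ten reads as lost. Call tolerance at the same generation for all three, once none is losing appreciably more, and add passages if 15 isn't enough.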